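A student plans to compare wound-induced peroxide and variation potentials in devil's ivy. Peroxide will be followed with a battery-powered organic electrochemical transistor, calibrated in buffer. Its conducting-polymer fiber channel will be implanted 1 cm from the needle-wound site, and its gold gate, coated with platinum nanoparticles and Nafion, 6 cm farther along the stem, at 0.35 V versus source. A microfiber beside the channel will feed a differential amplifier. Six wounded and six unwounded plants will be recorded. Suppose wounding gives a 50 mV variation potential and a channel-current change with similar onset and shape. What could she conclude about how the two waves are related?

The matching onset and shape suggest that peroxide and the variation potential travel together. However, the transistor responds to any voltage between its gate and channel, and here 6 cm of stem lies between them. When the variation potential reaches the channel ahead of the gate, up to roughly 50 mV is added to or subtracted from the 0.35 V bias. That is comparable to the effective gate shift from a substantial change in peroxide. Battery power does not remove this voltage, and neither buffer calibration nor unwounded plants would reveal it.

The timing is also suspicious. Peroxide is sensed at the platinum-coated gate, about 7 cm from the wound, so a real chemical signal should lag the voltage recorded at 1 cm.

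She therefore cannot conclude that the waves are coupled, because the transistor is probably recording the variation potential itself. She should place the gate beside the channel, add a matched peroxide-insensitive transistor, and check that any remaining signal is suppressed by catalase.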